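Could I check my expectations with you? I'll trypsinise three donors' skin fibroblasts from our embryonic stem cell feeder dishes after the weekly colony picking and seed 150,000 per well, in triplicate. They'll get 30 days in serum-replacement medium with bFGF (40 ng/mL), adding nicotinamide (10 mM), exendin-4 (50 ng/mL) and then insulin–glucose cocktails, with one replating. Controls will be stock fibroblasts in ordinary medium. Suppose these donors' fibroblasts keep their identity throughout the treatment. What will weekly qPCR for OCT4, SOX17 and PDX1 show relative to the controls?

Fibroblasts that keep their identity should express essentially none of these genes, but your wells are unlikely to contain only fibroblasts. Colony picking leaves fragments and single embryonic stem cells behind, and trypsin will collect them with the feeders. Even 0.1% carryover would mean 150 stem cells per well.

Many would die after dissociation, but you are replating them on feeders in serum replacement with bFGF, which is essentially stem cell medium. A few survivors could expand substantially over 30 days, especially if the feeders were mitotically inactivated, and then differentiate. Your stock controls never encountered stem cells, so they cannot reveal this.

I would expect OCT4 to be above the controls from the first samples, perhaps rising as colonies grow and then falling as they differentiate. SOX17 is likely to follow, with weaker and more variable PDX1 later. That would mimic reprogramming even though no fibroblast had changed identity.

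Start instead with fibroblasts that have never been used as feeders, and split them between treatment and control. All three genes should then stay near background, provided you use DNase and OCT4 primers that exclude pseudogenes. For existing cultures, STR genotyping of any clusters against the donors and the stem cell line will establish their origin.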